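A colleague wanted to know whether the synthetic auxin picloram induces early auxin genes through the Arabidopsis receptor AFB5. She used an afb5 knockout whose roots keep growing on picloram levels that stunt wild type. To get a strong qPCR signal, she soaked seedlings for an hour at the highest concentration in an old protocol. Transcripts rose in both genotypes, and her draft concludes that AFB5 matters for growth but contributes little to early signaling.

The conclusion is premature because she never related the soaking dose to growth inhibition. A resistant mutant can still signal when excess compound reaches the pathway another way, here possibly through related receptors.

She should estimate the concentration that inhibits wild-type root growth by 90% and divide her dose by that IC90. She should then treat both genotypes with vehicle and roughly 1, 10 and 100 times the IC90, as solubility allows, going lower if the first dose already gives strong induction. Dependence should be judged at the lowest doses that clearly induce wild type. A mutant that is flat there but responds higher up needs the receptor over the lower range, which she should report.

Each genotype needs comparison with its own vehicle control and with untreated wild type. Natural auxin can confirm that a flat mutant remains responsive, and growth should be scored separately.

These multiples come from limited experience with fungi, and agar only approximates a soak. Her own titration must establish whether and where a bypass appears.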